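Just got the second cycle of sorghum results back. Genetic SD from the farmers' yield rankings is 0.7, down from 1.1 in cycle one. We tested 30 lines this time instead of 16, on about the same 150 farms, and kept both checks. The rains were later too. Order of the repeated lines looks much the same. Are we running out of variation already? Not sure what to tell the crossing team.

Probably not. I'd tell the crossing team to carry on as planned, since these two estimates don't establish a loss of variation, and the repeated lines holding their order suggests the rankings still capture real differences.

My first suspect is a noisier season. A genetic SD from rankings is measured relative to the noise within farms, so it falls if late rains make stands patchier or differences harder to see. Noise rising by about 60% would explain the whole drop with no genetic change, and would leave the expected order intact.

Sampling error could also explain much of it. With three entries per farm, you went from about 28 appearances per line to 15, and an SD based on just 16 lines is loose anyway. Check how it was calculated, too. The SD of shrunken line scores falls with replication, so use the model's variance component. Fit the checks as fixed effects, since two distinctive checks inflate the variance more among 16 entries than among 30.

Fewer appearances can also pull the variance component down in a two-stage analysis. Lines that nearly always win or lose get huge standard errors and almost no weight, which trims the spread. At an SD near 1, this probably explains only part of the drop at most. Plot standard errors against scores, and if they explode at the ends, keep those lines in and treat 0.7 as probably too low.

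Real narrowing comes last, though it is more plausible if the new lines come from a few related parents.

The quickest way to separate these is to plot the repeated entries' scores in cycle two against cycle one, using unshrunken estimates. If their gaps have also contracted to about two thirds, suspect the season or scale, because their genetics haven't changed. If their gaps hold while the new lines bunch together, narrowing is more likely. With few repeats this is only a guide, so also fit both cycles together and get an interval for the ratio of the SDs.

Should that point to narrowing, and pedigrees or markers agree, add a few unrelated, adapted parents to the next crossing block. Look at the mean against the checks as well, since a tighter but better set is what successful selection can produce. Next cycle, aim for about 30 appearances per line, with either 300 farms or 15 entries.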